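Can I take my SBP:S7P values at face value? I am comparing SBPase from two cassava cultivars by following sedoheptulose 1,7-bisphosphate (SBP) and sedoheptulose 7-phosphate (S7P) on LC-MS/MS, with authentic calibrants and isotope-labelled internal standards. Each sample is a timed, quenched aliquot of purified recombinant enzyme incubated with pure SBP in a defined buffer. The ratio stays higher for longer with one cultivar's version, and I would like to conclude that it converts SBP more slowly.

Yes, you can use the measured totals and analyse this as an ordinary enzyme assay.

Cassava SBP does need care when it is extracted from leaves. There, as in maize, a large part of the peak can stay unlabelled during ¹³CO₂ feeding, which points to a pool outside the Calvin–Benson cycle or a compound the instrument cannot tell apart from SBP. Standards miss both, so leaf work needs a measured labelled fraction or conclusions that stand without SBP.

Your tubes contain purified enzyme and pure substrate that you added yourself. There is no compartment to hold a separate pool and no leaf extract to contribute a lookalike. Labelling would add nothing, so proceed as usual.

1. Match enzyme concentration, starting SBP, pH, magnesium and temperature. Give both proteins the same reducing pretreatment, because SBPase is redox-activated and unequal activation could easily explain your difference.
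2. Include a time-zero sample and a no-enzyme control to measure background S7P and spontaneous hydrolysis.
3. Quantify both compounds within the calibrated range. Confirm that SBP lost matches S7P gained.
4. Fit S7P against time over the early, linear portion, ideally before about a tenth of the substrate is used. Divide the slope by the amount of enzyme. This rate is a better summary than the ratio, which changes continuously during the reaction.
5. Repeat with independent protein preparations, so that one partly inactive batch does not decide the result. Vary the SBP concentration if you also want Km and Vmax.

If the lower rate holds up, you can say that this version converts SBP more slowly under your assay conditions. Whether that limits photosynthesis in the cultivar is a separate question, which requires measuring how assimilation responds when SBPase activity is changed in the plant.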